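Read hastily, a fishing boat's track can show one long voyage where there were two. Software ends trips only at positions inside a port, but transmitters sometimes fall silent there. Speed, distance from port and gap length together recover the missing calls.

Similarly, an antibody against a kinase's target motif also recognises partial matches. Someone who lists only perfect matches overlooks real sites, and is surprised when mutating the listed one leaves a band.

Both rules demand something that some true cases lack.

**Exercise**

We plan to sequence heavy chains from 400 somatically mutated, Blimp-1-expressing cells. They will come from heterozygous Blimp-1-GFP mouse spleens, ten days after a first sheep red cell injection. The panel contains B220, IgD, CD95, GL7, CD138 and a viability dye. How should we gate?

**Solution**

The tempting choice, the standard germinal center gate, makes one marker compulsory. Such requirements remove unusual members of a group, leaving the remainder misleadingly uniform. GL7 corresponds to the in-port position or perfect motif. Cells apparently lose it as Blimp-1 rises, so requiring it misses mutated cells and favours early differentiation stages.

Abandoning GL7 also fails, for a reason no analogy could supply: GL7-negative cells with dim GFP are mostly germline. Brightness is the second clue you need.

Gate B220-positive, IgD-low, CD95-positive cells and plot GL7 against GFP. Set the GFP threshold with wild-type germinal center cells, then divide positives into dim and bright, noting that CD138 appears mainly on bright cells. Collect GL7-positive dim, GL7-positive bright and GL7-low or negative bright cells. Discard GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells.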